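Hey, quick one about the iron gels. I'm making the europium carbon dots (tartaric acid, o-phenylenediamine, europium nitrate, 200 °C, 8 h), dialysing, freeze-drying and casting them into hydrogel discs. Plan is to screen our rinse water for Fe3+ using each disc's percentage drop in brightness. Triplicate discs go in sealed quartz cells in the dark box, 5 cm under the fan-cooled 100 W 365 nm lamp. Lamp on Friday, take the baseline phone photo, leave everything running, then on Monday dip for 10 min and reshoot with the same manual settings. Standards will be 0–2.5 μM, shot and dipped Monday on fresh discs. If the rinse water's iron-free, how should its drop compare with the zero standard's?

Suppose Monday brings a clean calibration curve and a flat zero standard, yet iron-free rinse water reads positive. The cause would have to be something that happened to the sample discs but not to the standards. Here, the sample discs spend roughly 65 to 72 hours under the lamp between their two photographs, while the fresh standards see only minutes of light. Any weekend fading is counted as quenching by iron, and triplicates will fade together.

The dose is large. A 100 W lamp at 5 cm plausibly delivers tens of milliwatts per square centimetre or more, which amounts to roughly thousands of joules per square centimetre over the weekend. That is hundreds to thousands of times the standards' exposure. Carbon dots are often called photostable, but usually on a scale of minutes to hours, and o-phenylenediamine products owe much of their emission to bleachable organic fluorophores. Any sensitised europium emission also depends on organic absorbers. Even a loss of 0.5% per hour would accumulate to about 30%, which could rival or exceed the response to 2.5 µM iron. Sealing limits drying and the fan limits heating, but quartz transmits 365 nm light freely.

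Lamp drift between Friday and Monday would likewise affect only the sample discs, and fixed phone settings cannot correct it. It could go either way, especially if the baseline precedes warm-up, but is probably smaller than the bleaching.

The iron-free rinse water should therefore show a larger drop than the zero standard, probably large enough to give a false positive, although the exact size needs measuring. Store all discs hydrated in the dark, warm up the lamp on Monday, and photograph each disc immediately before and after its 10 min dip, treating samples and standards identically. If the weekend exposure has already happened, use fresh discs, since a new baseline would not correct any change in the bleached discs' sensitivity to iron.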